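Ferrostatin-1 is meant to tell you whether ferroptosis, an oxidative form of cell death, drives prostaglandin release. But it can also lower release from healthy cells, possibly because ordinary synthesis needs lipid peroxides. Ferroptosis then gets too much credit.

Likewise, the peptide GsMTx-4 is used to measure what force-sensitive channels add to a blood clot. It also inhibits an ATP receptor that helps clots grow, so the channels can look too important. Both drugs weaken two contributors to a single measurement.

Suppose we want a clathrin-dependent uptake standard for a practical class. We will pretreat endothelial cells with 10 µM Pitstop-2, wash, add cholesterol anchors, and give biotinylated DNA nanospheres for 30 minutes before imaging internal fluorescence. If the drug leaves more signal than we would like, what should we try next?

Our measurement has two contributors too, and a drug that weakens both will inflate its target's share. Entry is our force-sensitive channel, and attachment our ATP receptor. Raising the dose could improve the picture merely by leaving fewer spheres attached, and we would certify the standard on false grounds. Indeed, 20 µM Pitstop-2 stresses these cells and disrupts binding.

Even at ordinary doses, pretreatment with endocytosis inhibitors can reduce nanosphere binding along with uptake, despite synthetic anchors. Nobody knows why. Clot researchers can block their second contributor in every sample, but we need attachment, so we must measure it. Stay at 10 µM and expect both signals to drop. Fix, saturate outside spheres with one streptavidin colour, permeabilise, and stain with another. Divide each signal by its vehicle value, and pursue the standard only if the internal ratio lies well below the surface ratio.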